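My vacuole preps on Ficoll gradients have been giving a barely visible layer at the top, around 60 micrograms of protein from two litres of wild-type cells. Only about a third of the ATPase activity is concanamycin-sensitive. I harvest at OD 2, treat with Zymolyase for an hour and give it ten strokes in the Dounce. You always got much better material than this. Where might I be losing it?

My best bet is incomplete spheroplasting, since cells that keep their walls survive the Dounce and take their vacuoles into the pellet. Two litres should give at least several hundred micrograms, with most of the ATPase activity concanamycin-sensitive.

Harvest nearer OD 1, when walls digest more easily. Treat for ten minutes at 30°C with 10 mM DTT in 100 mM Tris, pH 9.4, then digest with fresh Zymolyase in 1.2 M sorbitol buffered to pH 7.5. Every 15 minutes, dilute samples into water and sorbitol, and stop when the OD in water is 80 to 90% lower. Wash gently twice in sorbitol, because Zymolyase contains proteases.

If digestion is already good, look at lysis and flotation. Drain the pellet well, as leftover sorbitol weakens the osmotic shock, and homogenise on ice in 12% Ficoll 400, 10 mM MES-Tris, pH 6.9, and 0.1 mM magnesium chloride with protease inhibitors. Use a loose pestle, because broken vacuoles float poorly. Spin at about 60,000 g for 30 minutes in a swinging bucket, resuspend the top layer in the same buffer, overlay with 8% Ficoll and repeat.

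The low sensitivity could simply reflect contaminants dominating a tiny prep. Compare 100 nM concanamycin with 2 mM azide for mitochondrial ATPase and 100 µM vanadate for Pma1. If either contaminant dominates, skim less deeply and refloat. You may also be losing V1, which detaches within minutes of glucose withdrawal, so keep 2% glucose in the digest and washes, and assay the same day.

On the next run, stain a portion of the cells with FM4-64 and examine every fraction. Whole cells in the pellet mean poor digestion or lysis, small fragments mean rough handling, and intact vacuoles stuck low down mean you should remake the Ficoll. If breakage persists, switch to DEAE-dextran lysis with a 15/8/4/0% Ficoll gradient, collecting at the 0/4% interface.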